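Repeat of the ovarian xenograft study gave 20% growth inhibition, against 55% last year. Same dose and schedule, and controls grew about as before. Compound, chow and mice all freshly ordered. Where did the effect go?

My first suspect is the new compound or its formulation, followed by the chow, then the mice. Normal control growth suggests the model is behaving and the tumors are seeing less drug.

A new lot can differ in purity, salt form, water content or particle size. Compare the certificates, check any salt correction, and ask whether the dosing preparation looked or settled differently. Then run old and new lots side by side by LC-MS and in a cell dose response, using an independent reference if the old lot is gone. Replace a weak lot, but remember that one which works from DMSO can still absorb poorly as a suspension.

Chow matters most with oral dosing or a metabolic or hormonal target. Check that the product code matches. Grain-based diets also vary between batches in phytoestrogens and ingredients that induce drug metabolism. Return to the original product if it changed, and reserve one lot for the study.

For the mice, confirm the same substrain, supplier, age and weight, since these can alter clearance and residual immunity. Match last year's order if they differ.

The most useful animal check is a small pharmacokinetic comparison of both lots, with about three mice each and four time points. Low exposure with only the new lot implicates the material. If both fall below last year's levels, assuming you have them, look at vehicle, chow and mice. Check the body weight records today too, because a treatment dip that appeared last year and is now missing suggests lower exposure.

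If exposure is fine, compare tumor size at first dose and cell passage, check target inhibition in the saved tumors, and thaw an early, authenticated, mycoplasma-free vial.

Before spending much, put confidence intervals on both results. With eight or so mice per group, 55% and 20% can both come from a true effect near 35%. If the difference is within noise, power the next study for that smaller effect.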